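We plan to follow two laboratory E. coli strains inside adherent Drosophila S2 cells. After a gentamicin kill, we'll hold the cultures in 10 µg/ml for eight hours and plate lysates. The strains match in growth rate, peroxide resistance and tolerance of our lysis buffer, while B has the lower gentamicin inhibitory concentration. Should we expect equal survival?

Selective loss during lysis is unlikely, as both tolerate the buffer. However, your design assumes that a chemical stays outside actively feeding cells for many hours. Such cells internalise liquid along with its solutes, which can then act hardest on the least tolerant residents.

I would therefore not be surprised if B came out lower, even if the insect cells treat both alike. That is an extrapolation from mouse macrophages, where a maintenance dose of kanamycin too weak to do much in medium can produce just such a false gap, probably after being engulfed.

To settle it, kill for one to two hours, wash three times, take a baseline, and continue with and without gentamicin. Distrust any deficit in B that needs the drug to appear. Make the antibiotic-free wells your main measurement, and plate their supernatants early, midway and at the end. E. coli can regrow quickly, so change the medium periodically or finish sooner if outside counts become appreciable.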